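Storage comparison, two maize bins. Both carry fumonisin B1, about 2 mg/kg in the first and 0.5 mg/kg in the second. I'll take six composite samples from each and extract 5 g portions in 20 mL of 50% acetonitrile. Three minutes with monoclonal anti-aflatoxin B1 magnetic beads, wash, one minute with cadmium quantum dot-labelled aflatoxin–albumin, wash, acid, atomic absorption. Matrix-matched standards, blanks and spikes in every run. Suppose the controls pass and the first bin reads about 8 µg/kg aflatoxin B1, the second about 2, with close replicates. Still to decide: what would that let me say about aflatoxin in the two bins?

Aflatoxin passes from the maize into the solvent and then occupies antibody sites on the beads. The labelled conjugate fills the remaining sites, and acid releases its cadmium, so less cadmium means more aflatoxin. With full extraction, the readings correspond to about 2 and 0.5 ng/mL. Incomplete extraction or solvent effects on binding could bias these, but aqueous acetonitrile is a suitable extractant, and passing matrix-matched standards and spikes make a large error unlikely. Native cadmium should leave in the washes.

Fumonisin deserves thought because it is co-extracted and also differs fourfold between the bins. At 250 times the apparent aflatoxin concentration, about 0.4% cross-reactivity by mass would explain both readings, and fumonisin-free controls would miss it. However, fumonisin B1 is a flexible, charged aminopolyol, whereas the antibody recognises a compact, rigid, fused coumarin system. Even that much binding is implausible for such unrelated structures, and unbound fumonisin is washed away before the conjugate arrives. Matching ratios across just two bins are weak evidence, since conditions favouring one mould toxin can favour another.

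Aflatoxins B2, G1 and G2 are more credible competitors. Their contribution depends on the antibody, but B1 usually predominates in maize, so they would probably inflate the values only modestly.

The results would support about 8 µg/kg aflatoxin B1 in the first bin and about 2 in the second, roughly a fourfold difference, as measured by immunoassay. The fumonisin gives no good reason to discount that. Attributing the difference to storage would additionally require the levels at loading.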